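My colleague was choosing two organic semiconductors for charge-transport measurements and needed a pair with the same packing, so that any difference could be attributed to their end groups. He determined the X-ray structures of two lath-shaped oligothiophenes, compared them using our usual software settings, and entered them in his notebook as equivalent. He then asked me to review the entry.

That entry could lead him to credit the end groups with an effect of packing. A 3-D result in XPac can rest on alternating molecules, while Mercury's usual 15-molecule overlay can capture one double layer and overlook how it stacks. He should reopen the XPac match and check that no molecule is passed over. He should also repeat the Mercury overlay with 20 to 30 molecules, allowing for their chemical differences and ensuring that it spans more than a double layer. I would approve the entry only once both comparisons leave nothing unmatched.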